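In pooled knockouts of the rodent malaria parasite Plasmodium berghei, when female-only Δmap2 is crossed to male-only Δnek4 in Anopheles coluzzii mosquitoes, the Δmap2 barcode falls below its expected 50% of reads and varies widely in midgut oocysts and salivary gland sporozoites. It holds steady in mouse blood, so judging this female donor by blood samples alone misses the problem.

The 50% benchmark applies when each mutant carries exactly two DNA barcodes, one marking the donor background and one marking the targeted gene.

Losing map2 may impair sporozoite development. Alternatively, this particular line may transmit poorly, leaving too little DNA for reliable barcode PCR.

Use Δhap2 as the female donor instead. Its barcode appears to escape the drop, and the screen detects several known transmission defects that pools made in wild-type parasites miss. It still misses genes rescued by the male's intact copy after fertilization, so an unchanged barcode does not prove a gene dispensable.

A workable recipe is to infect mice with a 2:1 mix of Δhap2 pool blood and Δnek4 blood, both at the same 6–8% parasitemia. Let mosquitoes feed when these mice reach 3–4%. Use about 30 mutants, each starting at 1% or more, few mouse passages, and four replicates of 30–50 mosquitoes.

Before scaling up, run a small replicated pilot. Sample blood 5–8 days after transfection, under drug selection, then midguts 12 days and glands 21 days after feeding. At each stage, divide donor barcode reads by all barcode reads. Also count oocysts in a few midguts, because the share cannot reveal losses that remove both barcodes equally.

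If oocysts are plentiful and the share stays near 50%, proceed. If they are plentiful but the share is low or erratic, change donor and retest. If they are scarce, improve the infection and repeat the PCR, then change clone or donor if the problem persists.

Whether the drop distorts individual gene results isn't established. For existing Δmap2 data, check the share first, and if it is abnormal, treat hits as provisional until confirmed with individual knockouts.

Run the pilot for other Δmap2 clones, male donors, mosquito species or single-sex lines too, including Δhap2 in a new setup, since none is known to be affected or safe. For unbarcoded Δmap2 crosses scored by sporozoite yield, include a Δhap2 cross as a control.

Δmap2 remains a valid control for failed male gamete release, which precedes fertilization. If your screen reads only blood on days 5–8, where both backgrounds hold near 50%, this drop is no reason to change donor.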